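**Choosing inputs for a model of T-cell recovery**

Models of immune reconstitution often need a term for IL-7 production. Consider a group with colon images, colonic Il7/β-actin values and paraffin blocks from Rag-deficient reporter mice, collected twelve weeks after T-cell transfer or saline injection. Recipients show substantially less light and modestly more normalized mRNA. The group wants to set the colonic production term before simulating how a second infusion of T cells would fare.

Give the model two terms, one for producer number and one for expression per producer. Choosing either assay alone, or averaging them, confuses quantities that can move in opposite directions.

Light is roughly proportional to producer number times promoter activity per producer. Normalized mRNA is roughly producer fraction times transcripts per producer, divided by mean reference transcripts per cell. Because epithelium supplies much of the colon's RNA, its loss dims the image but largely cancels in qPCR.

Without T cells, surplus IL-7 expands this epithelium and apparently represses Il7 through the IL-7 receptor. Transferred cells consume the surplus, which can leave fewer producers that each express more. Laboratories have obtained mixed results, and the imaging evidence is thin, so test this before fitting.

1. Measure crypt height, producers per crypt and the Ki67-positive fraction. Estimate relative producer number, allowing for any change in crypt number.
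2. Divide the fold change in excised-colon light by the fold change in producers at the same time point. Hypothetically, 0.6 times the light from 0.5 times the producers means 1.2 times the activity per cell.
3. Confirm that this estimate moves with qPCR. Agreement may fail if colitis adds leukocyte RNA or a small producer population is selectively lost.
4. Test feedback in Rag-deficient hosts lacking the IL-7 receptor. They should lack hyperplasia, start with higher Il7 mRNA and remain unchanged after transfer.
5. Test consumption with receptor-deficient T cells, verifying engraftment. Hyperplasia should persist. Mice carrying only naive T cells of irrelevant specificity should instead resemble reconstituted mice, which argues against inflammatory induction.

Fit both terms from your own data, expecting weaker effects in the small intestine and in germ-free or antibiotic-treated animals. Label the feedback as inferred, since establishing increased transcription requires nascent RNA from sorted producers. Neither assay supplies the model's concentration of available IL-7 protein.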